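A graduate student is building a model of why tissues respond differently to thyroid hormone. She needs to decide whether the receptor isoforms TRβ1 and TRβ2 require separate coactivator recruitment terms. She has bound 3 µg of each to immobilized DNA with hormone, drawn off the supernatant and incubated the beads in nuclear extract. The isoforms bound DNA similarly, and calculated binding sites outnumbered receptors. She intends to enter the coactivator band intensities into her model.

Question 1. Why might these intensities mislead the model?

Answer. Each is one point on a curve that may rise and then fall. The isoforms' peaks could be several-fold apart, so an overloaded strong recruiter could appear weak. Spare DNA sites and removal of the supernatant do not exclude this. How often it happens is uncertain, so she must test her receptors.

Question 2. How should she choose the amounts?

Answer. She should repeat the full procedure for each isoform, varying only receptor, with a blank and a doubling series from 0.06 to 4 µg. Using a coactivator known to bind both, she selects each isoform's smallest input giving almost maximal signal above the blank. She extends the series if an end point is best and verifies good recovery of a second coactivator.

Question 3. What can she then use?

Answer. Three independent pulldowns at those inputs, compared on one gel, give absolute recovery and blank-subtracted signal divided by receptor retained after washing. Differences that persist at nearby doses and in cells support separate terms. Neither quantity can serve as a binding constant.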